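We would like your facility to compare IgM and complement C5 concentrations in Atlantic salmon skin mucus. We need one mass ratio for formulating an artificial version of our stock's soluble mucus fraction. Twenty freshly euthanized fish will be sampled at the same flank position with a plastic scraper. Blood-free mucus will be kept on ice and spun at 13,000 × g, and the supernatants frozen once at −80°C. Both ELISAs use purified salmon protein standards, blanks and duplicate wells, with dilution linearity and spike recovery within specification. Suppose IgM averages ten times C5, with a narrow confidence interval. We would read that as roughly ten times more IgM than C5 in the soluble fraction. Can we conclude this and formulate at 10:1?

The claim is a mass ratio in soluble mucus, so what matters is whether anything between the skin and the plate shifts one protein relative to the other.

Scraping collects variable amounts of mucus and water, but dilution affects both proteins equally and cancels within each sample. Plasma contamination would not cancel, but the samples are blood-free and come from a consistent site.

Centrifugation could remove IgM bound to mucins or bacteria, along with C5 deposited on surfaces as activation products. That would undermine a claim about whole mucus. Here, however, the supernatant is the material being copied, so whatever pellets is properly excluded. Free IgM and C5 are both far too small to sediment appreciably in such a spin.

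Proteolysis or complement activation could alter the proteins after collection. Fresh sampling, ice and a single freeze at −80°C leave limited opportunity for this, and acceptable spike recovery argues against rapid loss of either signal in the mucus. The assays may count fragments already present on the fish, but the proposal concerns concentration and makes no claim about functional activity.

At the readout, different antibodies give different signals per unit of protein, so raw absorbances could not be compared. Each assay is instead calibrated against its own purified salmon protein, which puts both on a mass scale and accounts for IgM being a much larger molecule. Dilution linearity and spike recovery address the remaining concern that mucus might suppress one assay more than the other. Finally, twenty fish and a narrow interval are adequate for one representative recipe, even if individuals differ.

None of these concerns overturns the interpretation. Given that result, you can conclude that your stock's soluble fraction contains roughly ten times more IgM than C5 by mass, and formulate at 10:1 as planned.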